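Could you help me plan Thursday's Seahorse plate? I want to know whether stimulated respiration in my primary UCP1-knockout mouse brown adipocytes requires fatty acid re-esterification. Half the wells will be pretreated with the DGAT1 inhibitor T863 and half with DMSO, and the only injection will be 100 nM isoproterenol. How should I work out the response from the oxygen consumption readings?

Most people would pretreat, stimulate and subtract the rate just before stimulation, and that is right for your plate. That calculation misleads in these cells with thapsigargin, which lifts resting respiration without lowering the peak and so makes the response look inhibited. Your only inhibitor targets DGAT1, for which ordinary pretreatment gives the correct answer. Expect to lose about half the response, and DGAT1 knockdown reduces it too. Go ahead: subtract each well's pre-isoproterenol rate from its peak, and compare T863 with DMSO.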